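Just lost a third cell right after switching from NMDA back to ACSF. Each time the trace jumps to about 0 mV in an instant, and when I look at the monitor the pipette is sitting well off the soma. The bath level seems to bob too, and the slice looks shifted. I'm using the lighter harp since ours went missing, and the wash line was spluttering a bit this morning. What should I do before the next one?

Fix the wash line and weigh the slice down before patching again. Most likely, air in that line causes a surge at the switch, and the light harp lets the slice slide off the pipette. An instant jump to 0 mV with visible displacement points to a mechanical loss, whereas NMDA toxicity usually develops gradually.

Check that the wash inlet is submerged and away from the carbogen stone, tighten the fittings, and prime the line right through the valve. Prewarm the ACSF so it doesn't outgas in the heater, add a bubble trap or drip chamber, and match both lines at about 2 mL/min. If the level still bobs, clean and reposition the outlet so it sips continuously.

Borrow a heavier harp or add platinum wire to this one's frame, making sure the threads actually press on the slice.

Then test with a spare slice and a pipette parked just above it, switching several times with ACSF in both lines. Movement only at the switch implicates air or mismatched flow, while constant bobbing implicates the suction. If the pipette itself moves, look for tubing tugging on the rig. Once everything stays still, try a cell.

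Should the wash line keep spluttering, use the good line for both solutions, pausing the pump briefly as you move its inlet between reservoirs.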